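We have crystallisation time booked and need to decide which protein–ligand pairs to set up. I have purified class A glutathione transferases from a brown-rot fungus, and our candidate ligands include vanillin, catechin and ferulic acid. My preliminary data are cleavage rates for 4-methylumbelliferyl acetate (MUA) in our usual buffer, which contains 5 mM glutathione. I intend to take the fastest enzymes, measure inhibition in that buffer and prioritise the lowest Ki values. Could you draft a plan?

A quick ranking in that buffer could exclude your best proteins and distort the Ki values of the rest. These enzymes can turn over MUA slowly with no glutathione present. Glutathione stimulates some but silences others, probably because its site overlaps the ligand site that MUA occupies. Those silenced isoforms are promising candidates for you.

First, rescreen every protein both without glutathione and at 5 mM. Use 2 µM enzyme and 200 µM MUA in 200 µL of 30 mM Tris-HCl, pH 8.0. Include separate enzyme-free blanks, as glutathione cleaves MUA too. Collect readings each minute for an hour (excitation 355 nm, emission 460 nm). Keep any protein whose initial slope clearly beats the matching blank in either condition, even if it manages only a few turnovers.

Second, validate the slow signals. A mock purification should lack activity, and product should accumulate beyond the enzyme concentration. Titrate glutathione to see whether apparent suppression is real or merely a weak rate buried in background.

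Third, obtain kcat and Km under both conditions with 10–800 µM MUA. One concentration can mislead when both constants rise together.

Fourth, measure inhibition with glutathione left out. Vary MUA (S) up to 500 µM and ligand (I) up to 10 mmolar, as solubility permits. Fit the competitive equation, v = Vmax·S/[Km(1 + I/Ki) + S], and the noncompetitive equation, v = Vmax·S/[(1 + I/Ki)(Km + S)]. Your ligands are aromatic, so correct for quenching with product standards before ranking pairs by Ki from the better-supported model.

Finally, where glutathione fails to compete with MUA, you may be observing a different site. Try displacing 8-anilino-1-naphthalenesulfonate from 3 µM protein (excitation 385 nm, emission 475 nm), after checking that glutathione displaces it. Neither probe is guaranteed to work.

This behaviour is known from few fungi, and site overlap is inferred from kinetics, so let your structures establish where the ligands sit.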